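Acid deprotection should uncover one functional group and leave the rest alone. On a very electron-rich brominated ring, however, hydrochloric acid can also remove the bromine or exchange it for chlorine, probably because bromination is reversible. Proton NMR may overlook the chlorinated product.

Metal reconstitution should simply refill a protein's binding sites. With SOD1, adding copper and zinc can also oxidise cysteines, possibly explaining a resistance to aggregation that is ascribed to the metals. In each case, the intended change succeeds and conceals another.

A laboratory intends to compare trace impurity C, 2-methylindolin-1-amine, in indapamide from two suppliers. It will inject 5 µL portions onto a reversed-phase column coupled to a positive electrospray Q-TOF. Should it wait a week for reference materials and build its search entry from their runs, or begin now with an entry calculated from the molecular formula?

A calculated entry allows for only one reaction, although a labile compound in energetic conditions may undergo several and emerge largely as a derivative. Protonation is the intended change here, and the aminoindoline is vulnerable, like the brominated ring or the cysteines. Both suppliers' material might be declared free of impurity C and thought to contain a different impurity.

The laboratory should wait. This amine can give mainly [M+H−2H]⁺, probably by oxidation in the source. A chemist can change acids, but the practical course here is to follow the altered form. Enter m/z 147.0917 as primary and 149.1073 as weak support, with windows of ±0.003 Da, and let a fresh standard overrule this thinly supported default. Because protonated 2-methylindol-1-amine, the oxidation product, shares the primary ion's formula, inject both reference compounds and make retention time a condition of identification.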